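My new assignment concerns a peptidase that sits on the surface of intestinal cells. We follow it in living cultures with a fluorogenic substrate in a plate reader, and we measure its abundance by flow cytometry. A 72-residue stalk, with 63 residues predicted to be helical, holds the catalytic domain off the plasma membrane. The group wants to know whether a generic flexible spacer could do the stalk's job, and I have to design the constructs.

Order three spacers together, of about 4, 36 and 72 residues, and judge the stalk by whichever works best. That is what I will propose.

The middle value comes from (1.5 × 63 helical residues ÷ 3.5) + 9 other residues. The factors are the approximate spans, in ångströms, of one residue in a helix and one in an extended chain. A 72-residue spacer looks like the fair comparison, yet it could stretch twice as far as the stalk. Since both too much tether and too little can hurt an anchored enzyme, the two extremes might fail while 36 works. The calculation ignores coiling and has not been validated, so I need the series to find out what suits this peptidase.

I will express each version and wild type in knockout cells and divide cleavage rate by surface enzyme abundance. I will also stain permeabilized cells, because a weak construct may be stuck in the endoplasmic reticulum, which another length might fix. If any spacer matches wild type, the native sequence is unnecessary for activity in our setup. Otherwise, I will sample either side of the best length.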